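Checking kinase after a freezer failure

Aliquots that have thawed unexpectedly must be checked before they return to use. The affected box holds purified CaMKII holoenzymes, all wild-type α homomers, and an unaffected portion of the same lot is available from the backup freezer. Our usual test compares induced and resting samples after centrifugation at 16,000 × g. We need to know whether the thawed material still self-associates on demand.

Use the usual test. A 16,000 × g spin gives false negatives with CaMKIIβ, whose clusters sediment slowly and call for 100,000 × g. This box contains only α, whose clusters pellet well in a microcentrifuge.

1. Pre-clear both stocks at 100,000 × g for 45 min at 4 °C and remeasure their concentrations, because thawing may have aggregated some protein.
2. Dilute each to 0.5 µM in low-salt pH 6.4 buffer with 1 µM calmodulin, 2 mM CaCl2, 10 mM MgCl2 and 1 mM ADP. Allow 5 min at room temperature for clusters to form.
3. Make resting samples at pH 7.4 with EGTA, leaving out calcium, calmodulin and ADP. These reveal pelleting unrelated to induction.
4. Spin matched volumes at 16,000 × g for 30 min at 4 °C, which collects α clusters and leaves free holoenzymes dissolved.
5. Divide pellet signal by the sum of pellet and supernatant signals, to allow for differences in input. Return the box to use if its induced and resting fractions match the backup within normal replicate scatter.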